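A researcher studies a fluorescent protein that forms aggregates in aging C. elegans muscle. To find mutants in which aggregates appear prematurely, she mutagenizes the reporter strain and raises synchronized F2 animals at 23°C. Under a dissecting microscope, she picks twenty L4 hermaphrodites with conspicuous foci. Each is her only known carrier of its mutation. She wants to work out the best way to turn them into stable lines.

Most people would put each worm on its own plate and let it self-fertilize, and that is correct here.

The reason comes from sperm accounting. A hermaphrodite makes a fixed stock of S sperm, roughly 300 in wild type, as it approaches adulthood. After F fertilizations, its remaining self-progeny cannot exceed S − F. By about Day 4 of adulthood, that difference approaches zero. Screens that breed from such animals require young males, and a one-day FUdR pulse at the start of adulthood, followed by withdrawal, can improve their yield.

These candidates were picked as L4 larvae, so F is zero and their entire brood lies ahead. There is no age-related shortage for males or FUdR to remedy. Selfing also keeps a recessive mutation homozygous, whereas an immediate outcross would hide it for a generation.

She should place the twenty worms individually on seeded, drug-free NGM, score their offspring for foci at L4, and retain the lines that breed true. She can then freeze and backcross them normally.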